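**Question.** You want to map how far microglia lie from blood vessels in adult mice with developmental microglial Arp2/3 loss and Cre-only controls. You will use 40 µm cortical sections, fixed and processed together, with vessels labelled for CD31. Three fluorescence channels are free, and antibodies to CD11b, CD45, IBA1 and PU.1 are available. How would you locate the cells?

**Model answer.** Shrinkage affects distances, but processing the groups together should make it comparable.

The harder issue is that a stain will determine which altered cells appear on the map. If the alteration removes that stain's target, the map shows a selected remnant. In cultured axons, jasplakinolide strips spectrin from some stretches for unknown reasons, so axons must be chosen by an independent tubulin stain.

Here, choosing cells by CD11b would resemble choosing axons by spectrin. Vessels could seem deserted, and distances would describe only the cells retaining the marker.

On evidence from one model, these reactive microglia can remain CD45-low while separating into CD11b-high and markedly CD11b-low populations, and in sections over four-fifths may lack detectable CD11b. The cause is unknown. I would therefore require neither CD11b nor bright CD45. I would stain for IBA1, PU.1 and CD11b, and validate IBA1 against nuclear PU.1 in both groups, falling back on parenchymal PU.1-positive cells if necessary. I would then measure distances for that whole reference population, recording CD11b afterwards as a property of each cell.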